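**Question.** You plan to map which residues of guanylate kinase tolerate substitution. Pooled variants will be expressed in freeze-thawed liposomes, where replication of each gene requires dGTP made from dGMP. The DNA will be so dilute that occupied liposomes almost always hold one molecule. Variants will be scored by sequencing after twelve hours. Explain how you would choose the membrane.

**Model answer.** Two variants sharing a liposome is the obvious concern, but the dilution makes that rare.

More troubling is that the place where a product appears is taken as the place where it arose. Given time to travel, a product can point to a source that isn't there. In fetal muscle, H19 RNA forms bright spots far from both copies of its gene, possibly by migrating after transcription.

Here the product is a nucleotide, and replication reveals its presence. With a standard phospholipid membrane, inactive genes amplify alongside active ones, probably because nucleotides escape even though charged. Damaging substitutions would look tolerated, and essential residues could be missed.

The membrane must therefore be chosen for retention as well as expression. Begin with 30 mol% cholesterol in DOPC/DOPE/DOPG/cardiolipin, which reduces cross-feeding without abolishing it. Prepare wild-type and inactive liposomes separately, and incubate them alone and combined 1:1 after the last thaw, with DNase outside. Use specific qPCR to see whether mixing raises the inactive template's amplification. Compare replicates with and without cholesterol, and adopt the membrane with the highest active-to-inactive amplification ratio and adequate DNA recovery.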